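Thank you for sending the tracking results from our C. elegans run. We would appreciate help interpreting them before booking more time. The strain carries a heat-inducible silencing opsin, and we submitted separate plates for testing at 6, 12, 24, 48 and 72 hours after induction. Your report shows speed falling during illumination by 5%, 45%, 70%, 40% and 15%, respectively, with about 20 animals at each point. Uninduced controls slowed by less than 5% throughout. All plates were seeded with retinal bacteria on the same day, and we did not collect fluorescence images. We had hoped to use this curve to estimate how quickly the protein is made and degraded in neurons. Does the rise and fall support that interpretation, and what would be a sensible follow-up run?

The rise and fall is consistent with a pulse of opsin expression, but it cannot give you synthesis or degradation rates. It shows that light-dependent slowing requires induction and was strongest at 24 hours, with the true peak somewhere between 12 and 48.

Slowing is not proportional to protein level, because it has a threshold and saturates. The rise also includes trafficking and retinal binding. The fall could reflect protein loss, but the later animals were older and their retinal had had longer to degrade or be eaten. Retinal shortage is the less likely cause if your opsin is Arch, which keeps working for a day or more once loaded. Without images, we cannot separate these explanations.

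For the follow-up, we suggest this design:

1. Keep the same time points and add 18 and 36 hours, with about 20 animals on each of three independently induced plates.
2. Move animals daily to freshly prepared retinal plates, kept dark, starting before induction. At 48 and 72 hours, include a group left on the original plates. A stronger response on fresh plates would implicate retinal or food supply.
3. Induce synchronized animals at one stage, and add a group induced 48 hours later, tested alongside the 72-hour animals. A strong response in these equally old worms would argue against age as the cause.
4. If the opsin is tagged, image the same neurons in 10 to 15 siblings per time point at fixed, unsaturated settings. Fluorescence falling with the response supports protein loss, while persistent fluorescence suggests inactive or internalized opsin. If it is untagged, you would need a tagged line.
5. Retain the uninduced controls, add induced animals without retinal, and compare baseline speeds.

To save booking time, start with just the 24 and 72-hour comparisons. A true half-life is best measured by pulse-chase with a photoconvertible tag such as Dendra2, since synthesis continues for a while after heat shock. If you mainly need a working window for silencing experiments, you can go ahead at about 24 hours.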